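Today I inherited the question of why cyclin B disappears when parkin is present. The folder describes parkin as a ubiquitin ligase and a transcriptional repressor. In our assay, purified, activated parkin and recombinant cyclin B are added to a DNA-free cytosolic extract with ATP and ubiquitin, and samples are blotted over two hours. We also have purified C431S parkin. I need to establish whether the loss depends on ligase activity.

I should use C431S as the control and interpret it in the ordinary way. In living cells, that mutation can relieve transcriptional repression along with stopping ubiquitin transfer, and I would need intact parkin with a nuclear export signal to separate the two. Here the cyclin arrives as finished protein and the extract contains no DNA, so there is nothing to repress. I will run buffer alone beside equal amounts of identically treated wild type and mutant. If cyclin persists with buffer and mutant but disappears with wild type, its loss depends on ligase activity.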